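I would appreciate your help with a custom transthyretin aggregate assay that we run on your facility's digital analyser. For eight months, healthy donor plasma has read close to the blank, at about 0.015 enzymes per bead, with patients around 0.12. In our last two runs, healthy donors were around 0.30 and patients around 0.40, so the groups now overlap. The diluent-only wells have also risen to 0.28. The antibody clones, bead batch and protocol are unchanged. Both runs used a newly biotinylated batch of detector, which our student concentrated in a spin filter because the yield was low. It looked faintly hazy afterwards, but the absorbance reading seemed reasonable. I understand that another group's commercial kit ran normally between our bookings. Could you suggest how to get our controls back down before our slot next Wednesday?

The new detector has probably aggregated during concentration. The haze and the similar rise in every well, including diluent, both fit, and the other group's normal run argues against the analyser.

1. Spin the detector at about 16,000 g for 10 minutes, pass the supernatant through a low-binding 0.1 or 0.22 µm filter, and remeasure it, since haze inflates absorbance.
2. Make a backup now, as small aggregates can survive filtration. Biotinylate fresh antibody at your original ratio, desalt it and skip the concentration step.
3. Ask for a short run before Wednesday, comparing hazy, clarified, fresh and any old detector on diluent, healthy and patient pools. Use whichever restores about 0.015 in controls and 0.12 in patients.

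If all stay high, replace the streptavidin enzyme conjugate, substrate and diluent. Once it is fixed, repeat both affected runs.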